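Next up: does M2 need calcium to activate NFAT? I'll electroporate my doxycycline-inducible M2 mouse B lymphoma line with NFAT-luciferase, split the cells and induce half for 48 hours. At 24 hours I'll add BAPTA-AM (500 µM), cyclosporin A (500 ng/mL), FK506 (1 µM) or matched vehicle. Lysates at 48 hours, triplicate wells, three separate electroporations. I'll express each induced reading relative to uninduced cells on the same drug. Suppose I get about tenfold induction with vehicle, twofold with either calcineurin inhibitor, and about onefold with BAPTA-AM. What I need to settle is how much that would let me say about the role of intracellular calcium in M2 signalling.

The BAPTA-AM dose is the difficulty. Typical loading is roughly 5 to 50 µM for under an hour, and I have written down 500 µM for a whole day. The ester is cleaved and trapped inside cells, so the chelator accumulates, releasing formaldehyde as it does. That exposure will very probably kill most of these cells and shut down translation in the rest.

Dividing by uninduced cells on the same drug corrects for modest toxicity, but it fails if both wells are dead. Luciferase made before drug addition turns over within hours, so both readings would fall towards background. Their ratio would be about one whether or not M2 needs calcium, and three electroporations would simply reproduce that.

Cyclosporin A at about 0.4 µM and FK506 at 1 µM are usually tolerated for a day. They inhibit calcineurin through different binding proteins, so their agreement is meaningful, provided raw uninduced counts remain well above background.

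I should titrate BAPTA-AM over roughly 1 to 20 µM, restrict exposure to a few hours while the reporter is rising, and check viability, a constitutive luciferase and M2 expression in each condition.

As planned, the drop from tenfold to twofold would show that most M2-driven NFAT activation needs calcineurin, which indirectly implicates calcium. The onefold BAPTA-AM result would add nothing, so a direct claim about intracellular calcium must wait for chelation in cells that are demonstrably alive.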